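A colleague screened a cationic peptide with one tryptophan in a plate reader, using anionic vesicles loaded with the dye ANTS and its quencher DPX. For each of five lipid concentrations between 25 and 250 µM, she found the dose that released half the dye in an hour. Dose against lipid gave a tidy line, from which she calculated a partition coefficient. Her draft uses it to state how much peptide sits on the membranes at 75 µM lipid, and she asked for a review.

The line supports dose predictions, but the binding claim needs its own measurement. Leakage gives an apparent coefficient that can be severalfold above the tryptophan-derived one, however good the fit, possibly because dye escape also involves insertion and defect formation. Her bound fraction could therefore be much too high. Evidence for this gap is narrow, so she should test it instead of applying a correction factor.

She should prepare dye-free samples at 75 µM lipid and the relevant doses, matching the wells' buffer, temperature and incubation time. She should excite at 280 nm, record full spectra with stirring, and subtract vesicle blanks. A known peptide concentration in buffer, fitted with one log-normal band, provides the reference. Each sample then gets two bands: a free band with the reference position and width, and an adjustable bound band, which should be blue-shifted.

Free peptide F is the reference concentration times the sample-to-reference ratio of free-band amplitudes. Subtracting F from the total gives bound peptide. Other conditions need their own samples, since the coefficient can rise and fall with either concentration.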